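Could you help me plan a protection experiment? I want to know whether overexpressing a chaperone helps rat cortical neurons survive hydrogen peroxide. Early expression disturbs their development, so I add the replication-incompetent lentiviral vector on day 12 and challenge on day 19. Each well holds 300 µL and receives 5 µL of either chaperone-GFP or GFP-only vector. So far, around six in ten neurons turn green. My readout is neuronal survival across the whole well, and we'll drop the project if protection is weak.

Improve delivery before you make that decision. Four in ten of your neurons show no transgene, so whole-well survival will dilute any real protection. By day 12, a hyaluronan-rich coat has formed around the cells and probably keeps some vector out. I would loosen it with hyaluronidase, which might bring you to around eight in ten. Polybrene would bring its own toxicity into a survival assay.

**Treat the wells.** Make bovine testicular hyaluronidase fresh that morning at 90 U/mL in complete medium. Divide the units you need by the U/mg on the lot certificate to get the milligrams. Take each well down to 195 µL of conditioned medium, add 100 µL of warmed enzyme and then your 5 µL of vector, and rock gently. This gives 30 U/mL, with no need to pretreat or rinse. Keep the mixture on for at least 48 hours, then return to replacing a third of the medium twice a week.

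**Pilot it first.** Run sister wells at 0, 10 and 30 U/mL. Assess death with propidium iodide and Hoechst on days 15 and 19, and count GFP-positive cells among NeuN-positive cells on day 19. I would expect no detectable extra death, but the evidence is sparse, and the gain shrinks as cultures age. Don't chase the last neurons with more enzyme, because 100 U/mL can do harm and 300 U/mL is largely lethal.

**Protect the readout.** Challenge GFP-only wells with and without enzyme. Hyaluronan affects neurite growth and synaptic function, so inspect morphology as well as peroxide sensitivity. If either changes, lower the dose or leave it out. Skip the enzyme altogether if your hypothesis requires intact perineuronal nets.

**Run the comparison.** Give both vector groups the same enzyme treatment, repeat across independent dissections, and report coverage beside survival. Weak protection at high coverage is a much sounder reason to stop.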